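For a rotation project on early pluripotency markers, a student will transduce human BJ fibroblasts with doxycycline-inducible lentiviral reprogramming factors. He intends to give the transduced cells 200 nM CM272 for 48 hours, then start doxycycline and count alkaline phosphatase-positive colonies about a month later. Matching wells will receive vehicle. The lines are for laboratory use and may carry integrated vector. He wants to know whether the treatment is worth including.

The effect of CM272 on colony counts depends on how the reprogramming factors are delivered.

**Question 1. When does this enhancer ruin a run?**

It does so when added to human fibroblasts, including BJ cells, after Sendai transduction. No colonies form, so additional wells are useless. Someone with that plan should omit the drug or change the vector.

**Question 2. Does that apply to this student?**

No, because his vector is inducible lentivirus. With that system, CM272 at his chosen dose and timing gives roughly three times as many iPSC colonies. The vector integrates, but his project allows this. Dropping the drug would only forfeit the gain.

**Question 3. How should he proceed?**

He should transduce the cells, apply 200 nM CM272 or vehicle for the 48 hours before induction, and then start doxycycline in both sets of wells. Around day 30, he should stain and compare the colony counts, expecting more in the treated wells. The treatment is worth including, and he should carry out his plan unchanged.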